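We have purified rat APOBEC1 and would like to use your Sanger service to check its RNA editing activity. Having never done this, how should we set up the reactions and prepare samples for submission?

Incubate the enzyme with a test RNA, then send us the purified RT-PCR product. Editing appears as a T peak under a C.

1. Transcribe a 200 to 400 nt AU-rich RNA, such as the apoB region around C6666, keeping target cytosines at least 60 bases from the primers. Treat with DNase and purify.
2. Start with 50 nM RNA and 1 µM enzyme in 20 µL of 20 mM HEPES pH 7.5, 1 mM DTT, RNase inhibitor and about 20 mM final NaCl, counting salt from the protein stock. Higher salt or cooler incubation can make active enzyme look dead. Salt tolerance may vary between constructs, so check yours at 50, 75 and 150 mM too. Incubate duplicates at 37 °C for 3 hours and overnight, alongside a no-enzyme control.
3. Clean up the RNA, reverse transcribe, and amplify for about 25 cycles. Include a no-RT control, because leftover template masks editing.
4. Confirm a single band, column-purify, and elute in water.
5. Submit about 15 µL at 5 to 10 ng/µL, with each primer separately at 5 µM, unless your order form specifies otherwise. Request both directions and include the no-enzyme sample.

Compare the .ab1 traces using EditR, since the text files miss partial edits. Reverse reads show G to A.

Expect modest editing, as APOBEC1 is inefficient without its cofactor A1CF or RBM47. Sanger needs roughly 5 to 10%, so if you see nothing, recheck final salt and temperature, then add a cofactor or try deep amplicon sequencing before concluding that the enzyme is inactive.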